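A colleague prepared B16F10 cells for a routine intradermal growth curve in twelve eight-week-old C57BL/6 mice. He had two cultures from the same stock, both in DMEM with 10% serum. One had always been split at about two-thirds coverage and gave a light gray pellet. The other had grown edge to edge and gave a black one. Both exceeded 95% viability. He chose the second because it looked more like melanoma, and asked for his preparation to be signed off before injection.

He has chosen the wrong tube. Light gray is a desirable color for B16F10, while black cells from a crowded dish tend to leave mice with undersized tumors or none. Such cells are often dendritic and have probably begun to differentiate. They still exclude trypan blue, so that test could not distinguish his two cultures.

He should throw out the dark culture and use the pale one, provided that it has had three to five passages, all under 80% confluence. If it cannot supply 2 × 10^5 live cells per mouse, he should expand it across additional dishes or thaw more, without topping up from the black tube. Harvested cells belong on ice and must be injected within an hour.

Four days later, at least eleven of his twelve mice should carry tumors wider than 2 mm. A shortfall calls for rechecking pellet shade, crowding, counting, viability and needle depth.

This advice draws on one laboratory's observations, in which pigment and density changed together. He should note both alongside his caliper readings, without concluding that melanin itself impairs growth.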